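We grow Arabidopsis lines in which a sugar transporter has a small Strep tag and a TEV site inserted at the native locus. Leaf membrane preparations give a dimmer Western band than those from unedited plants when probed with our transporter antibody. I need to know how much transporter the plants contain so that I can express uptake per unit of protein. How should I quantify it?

Digest away the tag and quantify the digested samples. Small tags can spread a band and understate a normal protein level, which would inflate your uptake per transporter. Solubilize both genotypes in mild detergent, unheated and without cysteine-alkylating inhibitors, then incubate each with and without TEV. Once cleavage is complete, blot all four conditions together with an antibody recognizing the remaining transporter. Use the loading-corrected ratio of edited to unedited means from the protease-treated lanes. The supporting evidence concerns one animal protein, so verify your answer by immunostaining leaf sections.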